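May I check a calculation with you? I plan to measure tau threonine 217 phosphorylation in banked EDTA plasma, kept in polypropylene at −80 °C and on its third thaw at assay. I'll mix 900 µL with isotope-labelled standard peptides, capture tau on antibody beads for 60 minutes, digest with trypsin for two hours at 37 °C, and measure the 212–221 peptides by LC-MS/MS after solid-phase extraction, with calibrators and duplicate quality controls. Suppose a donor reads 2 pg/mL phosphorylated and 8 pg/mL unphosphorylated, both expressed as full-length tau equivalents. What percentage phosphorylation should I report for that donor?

The antibody collects tau from the plasma, and trypsin releases the 212–221 peptide either with or without a phosphate on threonine 217. The mass spectrometer distinguishes the two, and each is quantified against its labelled standard and calibrators. Each tau molecule spanning this region contributes one copy of the peptide. Since you have expressed both forms as full-length tau equivalents, they are already on the same molar footing, and you can add them without correcting for peptide mass.

I do pause at the third thaw. Could it have changed the proportion? Losing some tau to aggregation or the tube wall would largely cancel, because both forms would go together. It would take selective loss or dephosphorylation to move the answer. But phosphatases are effectively idle at −80 °C, so their opportunity is limited to the short periods spent thawed, and EDTA restrains the metal-dependent ones. Tau is also a disordered protein with no delicate fold for freezing to destroy, it is far too dilute here to self-aggregate readily, and the abundant plasma protein limits adsorption to polypropylene. You are measuring a short peptide, too, so the whole molecule need not be intact.

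For scale, even a selective loss of a tenth of the phosphorylated form would mean an original value of about 22% where you measured 20%, and I would expect less than that from three ordinary thaws. I see no reason to adjust the result.

So the denominator is the sum of the two forms, 2 + 8 = 10 pg/mL, and the phosphorylated share is 2/10. Report 20% phosphorylation at threonine 217 for that donor. Dividing 2 by 8 gives 25%, which is the phosphorylated-to-unphosphorylated ratio, so label yours as pT217/(pT217 + unphosphorylated T217) to make the definition clear.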